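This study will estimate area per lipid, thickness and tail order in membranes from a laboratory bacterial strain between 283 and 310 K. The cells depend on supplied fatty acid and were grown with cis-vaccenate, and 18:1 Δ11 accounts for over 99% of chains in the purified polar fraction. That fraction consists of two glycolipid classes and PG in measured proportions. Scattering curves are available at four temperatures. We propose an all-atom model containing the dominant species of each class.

We will use the three native species without modification.

Choosing dominant species causes trouble when it raises the saturated fraction or removes a variety of chain lengths and kink positions. The model can then become too ordered, particularly when cold. In that case, one restores saturation to its measured level and considers replacing 18:1 Δ11 with Δ9, whose more central kink loosens packing. Support for that replacement varies between laboratories, and anyone using it should test it against a full-composition simulation.

Here, virtually every chain is already 18:1 Δ11. Three species describe essentially the whole sample, leaving no lost variety to compensate for. Moving the double bond would only introduce a difference from the material we measured.

1. We will give each lipid two 18:1 Δ11 chains and combine the classes in their measured molar proportions.
2. We will verify the built system's chain fractions using Σxᵢnᵢ/ΣxᵢNᵢ, with xᵢ the mole fraction, nᵢ the chains of the class being counted and Nᵢ the total chains in lipid i. The model should be entirely unsaturated, within one percentage point of the analysis.
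3. We will hydrate the bilayer at the experimental salt concentration and run independent replicates at all four temperatures. The coldest will extend to microseconds because ordering can develop slowly.
4. We will discard the period in which area is still drifting, then calculate area, thickness and the fraction of trans tail dihedrals, taking uncertainties from the replicates.
5. We will plot each quantity against temperature and inspect the trajectories for ordered patches if the cold points depart from a line.
6. We will calculate scattering curves and compare them with the measurements, including their temperature trends.

Any disagreement will prompt checks of sampling, hydration and force-field parameters, while the chain composition stays as measured.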